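A measurement that cannot separate a structure from its surroundings credits it with both. When antibody-like proteins are selected for sticking to cultured cells, those gripping the matrix around the cells are collected too, and pass as cell binders. Repeating the selection won't expose them, but comparison with cell-free matrix can.

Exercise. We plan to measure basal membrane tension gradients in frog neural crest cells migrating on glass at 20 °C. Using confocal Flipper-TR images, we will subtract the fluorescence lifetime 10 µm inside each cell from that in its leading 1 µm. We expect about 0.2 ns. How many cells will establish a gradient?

Solution. One region lies on a boundary, where a neighbour can contribute, and such contributions survive averaging. Here the basal membrane corresponds to the cell surface, and the free upper membrane to the matrix. In cultured cells on glass, free membrane reads about 0.25 ns higher, probably explaining a high-lifetime rim, 1–2 µm wide, even at retracting edges. If frog cells share it, more replicates could simply make a false gradient significant.

Change the measurement before choosing the number. In a pilot, find where the retracting rear's profile flattens, and discard that width at the front, starting with 2–3 µm. Fit the remaining decline out to 10–12 µm. The rear slope over that window should be near zero. Then calculate sample size from the scatter of the front slopes, provisionally aiming to detect 0.01 ns/µm.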